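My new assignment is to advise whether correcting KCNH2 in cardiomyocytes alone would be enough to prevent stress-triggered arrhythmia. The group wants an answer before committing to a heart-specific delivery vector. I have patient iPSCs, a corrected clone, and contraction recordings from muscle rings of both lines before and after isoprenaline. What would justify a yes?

The usual test is to show that corrected rings stay regular under isoprenaline, but that omits cells our therapy would leave untreated. KCNH2 variants can make sympathetic neurons hyperactive. Even uncorrected muscle may beat more evenly with bath agonist, yet become erratic when its nerves fire.

I therefore need three combinations: all corrected, all mutant, and corrected muscle with mutant neurons. The last mimics our treatment. I will fuse day-40 sympathetic organoids to four-week rings and culture them for six weeks, casting extras because roughly a third may not respond.

After recording baseline, I will add 100 nM atropine, since the organoids include cholinergic neurons, followed by 30 µM nicotine. The response can fade, so my readout is the change in interbeat-interval standard deviation over the first 30 seconds. Fully corrected tissues should accelerate, and fully mutant ones must become irregular before I can claim any rescue.

If the hybrids also turn irregular, muscle correction may be insufficient. Persistence under propranolol would not clear the neurons. Evidence that mutant nerves disturb healthy muscle is thin and varies by variant, so ours needs its own test.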